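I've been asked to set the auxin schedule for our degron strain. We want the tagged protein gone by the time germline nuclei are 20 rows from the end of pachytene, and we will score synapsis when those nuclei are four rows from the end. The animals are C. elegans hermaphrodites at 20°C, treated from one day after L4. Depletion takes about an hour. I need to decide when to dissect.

I should allow about 25 hours, timing each stretch of the path at its own speed. Sixteen rows would suggest 16 hours of travel by the usual rule, but that rule comes from nucleotide labeling, which averages movement from meiotic entry onward. Nuclei leave the transition zone at about 1.2 rows per hour and then slow considerably.

Counting back from where the rows narrow to two nuclei, my budget has three parts:

1. Rows 20 to 12 are mid-pachytene, so they take 8 ÷ 0.79, or about 10 hours.
2. Rows 12 to 4 are late pachytene, so they take 8 ÷ 0.57, or about 14 hours.
3. Depletion adds one hour.

With only 16 hours of travel, my scored nuclei would have lost the protein near row 14. They would have had it through most of mid-pachytene, and I might wrongly call it dispensable there.

These speeds rest on limited data from one background without auxin, so I want to check them. I'll use 405 nm light to convert a three-row band of H2B::Dendra2, recover the worms on our treatment plates, and image about 10 hours later. The shift of the band's center divided by elapsed time gives the speed. Since I can only count on the red signal for 10–12 hours, I'll measure the two stretches separately, with at least five gonads each and biological replicates. If we can't get the marker, I'll dissect at 22, 25 and 28 hours.

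Pachytene also lengthens during a day of treatment. I'll count its rows in age-matched animals at onset and at dissection, then report the starting position as a fraction of each length.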